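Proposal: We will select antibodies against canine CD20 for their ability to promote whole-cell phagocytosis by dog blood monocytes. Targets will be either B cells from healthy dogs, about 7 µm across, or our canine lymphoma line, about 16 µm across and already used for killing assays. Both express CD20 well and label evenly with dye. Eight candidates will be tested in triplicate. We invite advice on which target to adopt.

Review: The options differ in how much the effector must wrap itself around. That hardly matters when death is delivered at a point of contact, but it may limit ingestion regardless of antibody quality. Your line is larger than a typical monocyte, while the B cells are smaller, so screening on the line could eliminate good candidates.

I cannot say that it will in dogs. However, HIV-infected CEM-NKr cells, another favorite for killing assays, can produce no detectable uptake by human monocytes. Smaller primary CD4+ T cells work in the same procedure and are the better default. The size explanation is probable rather than established, and other groups' results are inconsistent.

I recommend the primary B cells. Begin with three monocytes per target for three hours, subtract an irrelevant-antibody control, and verify ingestion by imaging. Because lymphoma is your eventual interest, also compare both targets directly using the best candidate. Until the line shows uptake in that test, reject no antibody on its evidence alone.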